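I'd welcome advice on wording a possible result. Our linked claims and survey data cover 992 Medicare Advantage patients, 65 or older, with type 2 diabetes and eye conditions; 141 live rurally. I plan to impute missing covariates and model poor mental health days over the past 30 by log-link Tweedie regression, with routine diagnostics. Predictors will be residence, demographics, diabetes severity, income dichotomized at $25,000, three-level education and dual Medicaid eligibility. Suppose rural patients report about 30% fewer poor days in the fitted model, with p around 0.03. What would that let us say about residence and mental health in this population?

If this finding proved wrong despite clean diagnostics, where would I look? I'd start with socioeconomic differences, since a single income split leaves confounding that residual plots cannot reveal. But to create a ratio of 0.70, rural patients would need to be substantially better off within the same income, education and Medicaid categories. Rural older adults tend to be poorer, so leftover disadvantage would more likely hide a rural advantage. Comparing fits with and without those covariates would show how much adjustment matters, but I doubt it explains the result.

I'd also wonder whether rural patients report distress less readily, which no diagnostic would detect. That could contribute, though nothing here suggests underreporting by nearly a third. It mainly argues for keeping the word "reported".

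I think the association would stand. Your figures imply a 95% interval of roughly 0.51 to 0.97, believable for 141 rural patients, so its size is uncertain. I'd write: "Among these older Medicare Advantage patients with type 2 diabetes and eye conditions, rural residence was associated with about 30% fewer reported poor mental health days, after adjustment for demographics, socioeconomic factors and diabetes severity." I'd add the fitted interval and avoid claiming that rural living protects mental health.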